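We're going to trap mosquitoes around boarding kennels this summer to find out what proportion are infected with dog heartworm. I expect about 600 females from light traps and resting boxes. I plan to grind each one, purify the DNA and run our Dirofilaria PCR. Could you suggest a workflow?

Divide the mosquitoes before grinding. In blood-feeding insects, PCR can detect parasites that were merely swallowed, so check whether abdomens inflate your count. Record visible blood meals and, for a subset, test the head with proboscis separately from the abdomen, saving the thorax.

If abdomen-only positives cluster in fed females and head positives do not, try heads first. If head positives also follow feeding, exclude freshly fed females. If abdomen-only positives are common regardless of feeding, dissect fresh specimens for developing larvae. Report your result as the proportion with heartworm DNA detected.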